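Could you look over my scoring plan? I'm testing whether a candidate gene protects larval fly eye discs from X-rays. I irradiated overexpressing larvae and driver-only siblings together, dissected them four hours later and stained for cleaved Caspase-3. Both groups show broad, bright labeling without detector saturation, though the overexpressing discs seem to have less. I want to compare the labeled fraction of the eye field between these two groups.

Go ahead with Caspase-3. Its weakness arises in normal discs, where it can miss baseline death despite a bright induced control. For that question you would check Dcp-1 in your own untreated discs, since labs disagree on whether it reveals more. Both of your groups are irradiated and clearly labeled, and strongly induced death is something this antibody detects well.

Outline the same region blind to genotype, keep imaging settings and threshold constant, and divide positive pixels by total pixels. Compare the groups with larvae as replicates, and report the difference as Caspase-3-labeled area after irradiation.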